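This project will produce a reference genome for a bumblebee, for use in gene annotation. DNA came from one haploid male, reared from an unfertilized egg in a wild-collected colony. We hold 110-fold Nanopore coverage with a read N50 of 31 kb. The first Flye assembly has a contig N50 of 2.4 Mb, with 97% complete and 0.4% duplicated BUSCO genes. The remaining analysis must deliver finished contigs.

The sequenced male carries only one set of chromosomes. In a highly heterozygous diploid, alleles can assemble separately and interrupt contigs. When one purge is insufficient there, it can help to remove the reads belonging to the redundant contigs and assemble again. This bee has no second haplotype to remove, in agreement with his low BUSCO duplication, so we will finish the existing draft conventionally.

1. We will map all reads back and inspect coverage, expecting one main peak.
2. We will screen for microbial contigs and set aside the mitochondrial genome.
3. We will examine abrupt depth changes and clusters of clipped alignments for collapsed repeats or misjoins.
4. We will polish using the complete read set.
5. We will report size, contig N50 and BUSCO scores, comparing with related bees under identical settings, and then mask repeats and annotate.

Contigs that resemble one another will be treated as candidate repeats or paralogs, since discarding their reads could erase real sequence. Remaining breaks most likely reflect long repeats or local gaps in coverage.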